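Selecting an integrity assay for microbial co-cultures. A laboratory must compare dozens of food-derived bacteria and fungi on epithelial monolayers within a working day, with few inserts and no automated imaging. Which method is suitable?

Real-time impedance sensing in 96-well electrode plates, such as ECIS or xCELLigence, is the best fit. The cells grow directly on the electrodes, so it needs neither inserts nor imaging, and it follows dozens of co-cultures at once without a probe carrying organisms between wells.

1. Prepare the monolayers in advance. Seed Caco-2 at roughly 20,000 to 40,000 cells per well and wait for a stable plateau, allowing a week or more. Remove antibiotics at least a day before testing.

2. Plan for about 24 strains in triplicate per plate. This leaves room for untreated cells, a disruption control such as EGTA, and cell-free wells to check for microbial contributions to the signal.

3. Record an hour of stable baseline in HEPES-buffered medium, then add washed organisms in the same warm medium. Reasonable starting doses are 10⁷ CFU/mL for bacteria and 10⁶ cells or spores/mL for fungi.

4. Read every 10 to 15 minutes for six to eight hours, normalising to each well's baseline and the untreated controls. Where frequency is selectable, low frequencies best reflect the junctions and high frequencies reflect cell coverage.

5. Check the final pH and inspect the wells, since acidification and overgrowth can mimic specific barrier effects. Rank strains by area under the curve and repeat on separate days.

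Reserve the inserts for confirming the strongest hits by transepithelial electrical resistance (TEER) and 4 kDa FITC-dextran flux, because impedance also responds to changes in adhesion and cell shape. Slow-growing fungi may need an overnight recording before being called harmless.

Confirm live yeasts by flux alone, over at least seven hours. They can raise Caco-2 TEER nonspecifically for roughly the first six hours, possibly by accumulating on the surface, and mask opening junctions. Whether impedance shares this bias is uncertain, so check flux before calling a yeast with a flat or rising trace harmless or protective. Sterile-filtered supernatants can be read electrically, but test only secreted products.

If no impedance instrument can be borrowed, prescreen in ordinary 96-well plates by LDH release, then use manual TEER on a shortlist, or flux for live yeasts. That is cheaper, but LDH detects cell damage, misses junction loosening and can read falsely low in acidified medium. If more inserts become affordable, 96-well insert plates with Lucifer yellow are the better choice for measuring permeability directly across every strain.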